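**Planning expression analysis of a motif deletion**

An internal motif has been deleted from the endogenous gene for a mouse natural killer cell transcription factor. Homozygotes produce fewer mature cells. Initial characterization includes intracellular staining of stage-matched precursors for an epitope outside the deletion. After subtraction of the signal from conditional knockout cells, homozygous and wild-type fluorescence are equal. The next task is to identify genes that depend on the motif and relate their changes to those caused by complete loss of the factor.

Use homozygotes against wild type as the main comparison. This design becomes misleading when a deletion raises the factor's abundance, for example by weakening repression of its own gene. A two- or threefold excess can partly cover for reduced activity, and mice carrying the deletion over a null allele are then needed to approach normal dosage. Here the staining shows normal abundance, so the ordinary design answers the question.

1. Intercross deletion heterozygotes. Expect a quarter of the offspring to be homozygous and a quarter wild type, and match the groups for age and sex. Retain the conditional knockout as the complete-loss reference.

2. Document the protein measurement. With geometric mean fluorescence, relative abundance is (mutant − null)/(wild type − null). Equal corrected signals give a value of one, which a single-copy genotype could not improve upon.

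3. Count cells at each developmental stage in all three groups, using individual animals as replicates.

4. Sort equivalent precursors for RNA-seq. Choose markers that the factor does not regulate, particularly for severely affected cells, whose surface phenotype may misrepresent their stage.

5. Compare global expression or chromatin profiles to confirm that the populations correspond. Knockout cells may arrest earlier, in which case their differences from wild type include immaturity as well as loss of regulation.

6. Test homozygotes against wild type for differential expression. Where stages agree, express each change as a fraction of the knockout change. List genes altered only in the knockout separately, since they may reflect either stage or functions that the mutant protein retains.

The resulting differences can be attributed to loss of the motif at normal protein dosage. That conclusion belongs to this allele alone. Another deletion in the same factor may alter abundance and needs its own staining before a comparison is chosen.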